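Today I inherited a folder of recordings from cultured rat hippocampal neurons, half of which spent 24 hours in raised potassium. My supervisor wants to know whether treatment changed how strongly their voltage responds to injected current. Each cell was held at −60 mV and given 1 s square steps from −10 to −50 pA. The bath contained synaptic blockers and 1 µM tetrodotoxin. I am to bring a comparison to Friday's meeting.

The essential step is to plot each cell's steady voltage deflection against injected current and fit the linear portion. That slope is input resistance, which answers the question. A slope in mV per pA becomes megaohms when multiplied by 1,000.

I did wonder whether having only square steps was a weakness. It is when someone judges firing after prolonged depolarization, because a rapid onset can produce a spike before sodium channels inactivate and so disguise a loss of sodium current. That situation calls for ramps and stronger steps as well.

These steps are all hyperpolarizing, however, and the sodium channels are blocked. There is no spike initiation for the stimulus shape to favor. Square steps suit this measurement because they let the voltage settle.

I will check baseline stability and bridge balance, average the final 100 ms of each step, and subtract the preceding baseline. Then I will compare slopes between groups, accounting for culture batch, and present the result as input resistance. No further recordings are needed.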